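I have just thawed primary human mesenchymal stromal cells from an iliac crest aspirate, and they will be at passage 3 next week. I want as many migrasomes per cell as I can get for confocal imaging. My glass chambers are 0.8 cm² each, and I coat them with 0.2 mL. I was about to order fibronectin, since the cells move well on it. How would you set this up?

Coat your chambers with poly-L-lysine at 5 µg/cm², which is 0.2 mL of a 20 µg/mL solution. Good movement is an unreliable guide here, because these cells also leave migrasome-bearing fibres when an edge recedes and the body stays still. Poly-L-lysine should beat fibronectin, probably by pinning those fibres down. Leave room between cells, fix after 24 hours and inspect each complete outline. The data behind this advice are sparse, so include fibronectin chambers at the same dose and compare median counts over three separate platings.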